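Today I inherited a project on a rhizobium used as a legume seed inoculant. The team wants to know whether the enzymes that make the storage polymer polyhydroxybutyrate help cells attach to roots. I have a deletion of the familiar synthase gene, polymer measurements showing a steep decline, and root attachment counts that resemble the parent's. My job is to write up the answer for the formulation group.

I am tempted to write "synthases are unnecessary", but I have evidence about only one gene. Total polymer mostly reflects the biggest producer. A second synthase could barely register in that measurement and still govern attachment.

I will start with a protein similarity search of this strain's genome, list all enzymes that could make the polymer, and confirm which one we deleted. If it stands alone, the simple reading holds.

If there are others, I need a mutant of each, matched for passage and colony variant, with polymer and attachment measured independently. I must not discard a mutant as a failure because its polymer is normal, since it could be the one I want. If every single mutant attaches normally, I will test combined deletions for redundancy. Any defect must disappear when I restore the gene.

My report will give a conclusion for each copy and each endpoint. Support for this pattern is thin and inconsistent across labs, so I will treat it as something to test in our rhizobium.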